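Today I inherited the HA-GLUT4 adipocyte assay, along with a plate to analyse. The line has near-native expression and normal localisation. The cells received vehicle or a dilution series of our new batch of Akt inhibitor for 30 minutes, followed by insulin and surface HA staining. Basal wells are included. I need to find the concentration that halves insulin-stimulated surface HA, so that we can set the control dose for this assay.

Do I need parental cells first? I would if these were knockdowns, because a normal-looking reporter can miss the effects of gene depletion on native GLUT4. Then I would compare an siRNA panel across both lines, with transferrin receptor as a control. But this is a brief drug treatment, and the reporter's own response is what I need. I will calculate (treated − basal) / (insulin with vehicle − basal), fit that against log concentration, and read off the dose giving 0.5, then confirm it on another plate.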